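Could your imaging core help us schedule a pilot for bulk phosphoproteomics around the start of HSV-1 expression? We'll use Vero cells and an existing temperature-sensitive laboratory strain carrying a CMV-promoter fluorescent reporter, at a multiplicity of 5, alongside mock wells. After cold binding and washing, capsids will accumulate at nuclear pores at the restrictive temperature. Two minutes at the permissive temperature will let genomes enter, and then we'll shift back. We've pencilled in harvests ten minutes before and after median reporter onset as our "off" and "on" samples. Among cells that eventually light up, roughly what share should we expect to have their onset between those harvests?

The harvests span twenty minutes, so I need to compare that with the spread of reporter onset. Cold binding aligns attachment, and the brief permissive pulse should align genome release. That would give a sharp onset if delivery were the main source of variation, but I doubt that it is.

Each nucleus starts working on the incoming DNA. PML bodies and chromatin proteins repress it while viral proteins push back, and the balance depends on cell state and genome number. Vero cells make no type I interferon, which reduces signalling between neighbours, but they retain this intrinsic repression. The CMV promoter also fires in bursts. A multiplicity of 5 offers little averaging, particularly if two minutes releases only some of the docked genomes. Then the reporter has to be translated, mature and accumulate above threshold, so weak expressers appear later even if transcription began simultaneously.

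The temperature shift aligns none of those rates, and I therefore expect onsets to spread over hours. If I assume a roughly bell-shaped distribution with a standard deviation of one to two hours, ten minutes either side of the median captures about 7 to 13 percent. Capturing even half would require a standard deviation near fifteen minutes, which seems implausible. The two lysates would then contain roughly 45 and 55 percent of eventual responders already lit, with many dark cells already expressing viral genes.

My expectation is about one cell in ten. The exact figure is an estimate, but I am confident it will be a small minority, too small for an "off" versus "on" comparison. I would first book a single-cell time-lapse under this exact temperature schedule, then place the harvests before the earliest onsets and near the plateau, each with a time-matched mock.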